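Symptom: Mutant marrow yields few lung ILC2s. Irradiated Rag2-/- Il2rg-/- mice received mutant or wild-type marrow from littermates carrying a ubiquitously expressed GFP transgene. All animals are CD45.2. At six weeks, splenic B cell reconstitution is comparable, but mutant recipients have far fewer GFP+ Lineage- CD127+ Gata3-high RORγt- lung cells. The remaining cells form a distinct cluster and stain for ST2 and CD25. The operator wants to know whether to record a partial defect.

Assessment: The straightforward interpretation holds. A sparse population is hard to attribute when nothing distinguishes graft from host, because Rag2-/- Il2rg-/- lungs sometimes harbor immature Lineage- CD127+ cells, including Gata3-high ones. Findings vary between laboratories, so examine untransplanted mice from your stock before relying on an unlabeled transfer.

In this experiment, the counted cells are GFP+, and only the donors carry the transgene. Host cells cannot account for the cluster, regardless of the shared CD45 allele. Its ST2 and CD25 staining also supplies the evidence of maturity that a label alone would not.

Action: Continue with routine analysis.

1. Apply the same live, singlet, GFP and ILC2 gates to both groups.
2. Multiply each sample's ILC2 fraction of live cells by its total live lung cell count.
3. Compare those numbers and the frequencies between genotypes, treating each mouse as one replicate.
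4. Present the B cell data to show that general graft failure is an unlikely explanation.

Record that mutant marrow produces mature ILC2s in reduced numbers. No sorting or genotyping is needed to establish where they came from.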